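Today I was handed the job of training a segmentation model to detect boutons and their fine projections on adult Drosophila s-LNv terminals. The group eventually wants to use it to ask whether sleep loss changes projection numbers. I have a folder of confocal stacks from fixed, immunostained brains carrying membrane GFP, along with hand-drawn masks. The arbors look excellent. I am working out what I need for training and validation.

These stacks come from tissue that was fixed before anyone saw it, and that step destroys the numerous hairlike filopodia on s-LNv boutons without spoiling the arbor's outline. My model could match every mask and still miss the biology. I need new stacks of native fluorescence, taken in saline from unfixed brains within roughly 15 minutes of dissection. I will annotate filopodia separately from boutons and hold out whole brains for validation. The sleep experiment needs that preparation too, with identical reporter dosage and temperature across groups, because membrane labelling and temperature might themselves reshape the terminals.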